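Dear colleague,

When does a low reading mean that little is there? Microbiologists tracing Listeria often screen isolates by PCR for one lineage marker. Nearly identical members of a clone can lack that gene, probably because mobile DNA deletes it, so true matches get thrown away even though the reference isolate tests positive.

Or take phage T4, whose DNA carries sugars on its bases. A fluorescent dye assay gives a much lower concentration than absorbance does, probably because the sugars hinder the dye, and people then add too much to sequencing pools. Both tests earned their trust on one version of a target and were applied to another.

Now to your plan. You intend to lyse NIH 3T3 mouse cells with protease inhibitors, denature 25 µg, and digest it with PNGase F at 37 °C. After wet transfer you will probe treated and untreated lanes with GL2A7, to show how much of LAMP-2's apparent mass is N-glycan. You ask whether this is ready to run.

You too have one test for two versions, and success on the first promises nothing about the second. Your untreated lane is the reference isolate, and your digest is the relative that may be missed and written off as degraded. With T4, having sugars seems to be the trouble, whereas yours would come from removing them. And while a low reading can be roughly corrected, a vanished band gives you no size to correct.

GL2A7 can stop detecting mouse LAMP-2 after PNGase F, perhaps because binding needs a glycan. Not every lab finds this, so test it, but be prepared for a blank lane. Before starting, obtain an antibody validated on the deglycosylated protein, which should show a band around 40–50 kDa. Give your untreated sample the same heating and incubation, confirm digestion by probing LAMP-1 with C54H11, and compare both LAMP-2 antibodies on the same digest.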